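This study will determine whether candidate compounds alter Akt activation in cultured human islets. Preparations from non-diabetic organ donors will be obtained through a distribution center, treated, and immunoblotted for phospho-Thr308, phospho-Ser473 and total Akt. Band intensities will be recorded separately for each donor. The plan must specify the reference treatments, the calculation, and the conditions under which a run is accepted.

The positive control will be IGF-1 combined with MSDC-0160, an insulin sensitizer that reduces mTOR activity. Ligand alone is unreliable because isolated, transported islets frequently carry chronic mTOR/S6K1 feedback on IRS proteins, disconnecting the receptor from Akt even in donors without diabetes.

Each preparation will supply vehicle, IGF-1 (100 ng/mL), sensitizer and combination groups, incubated for 90 minutes at 37°C in lithium-free medium with 10% serum. A pilot of 10, 20 and 50 µM sensitizer will identify the lowest concentration that, with IGF-1, clearly increases both phosphorylations.

For each donor and site, we will calculate:

Fold response = (phospho-Akt/total Akt in treated islets) ÷ (phospho-Akt/total Akt in vehicle).

In resistant preparations, acceptance requires the combination to exceed vehicle and IGF-1 alone at both sites. If phospho-S6/total S6 fails to fall, the dose will be reconsidered. Candidates will be tested with and without IGF-1.

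Support for the rescue is limited and findings vary between laboratories. The pilot will therefore also assess brief IGF-1 stimulation after starvation, which will suffice if reproducible.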